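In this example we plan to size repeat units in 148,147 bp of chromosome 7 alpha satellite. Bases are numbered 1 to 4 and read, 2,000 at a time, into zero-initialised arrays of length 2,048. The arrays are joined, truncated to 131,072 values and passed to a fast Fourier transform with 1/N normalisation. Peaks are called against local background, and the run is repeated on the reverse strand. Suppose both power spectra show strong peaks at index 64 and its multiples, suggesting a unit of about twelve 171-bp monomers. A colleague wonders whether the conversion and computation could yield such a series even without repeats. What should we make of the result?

Numbering bases and taking a Fourier transform cannot in themselves impose a period, but the way the arrays are filled can. Each holds 2,000 values averaging about 2.5, followed by 48 untouched zeros. Joining them inserts a dip every 2,048 positions, which produces peaks at 131,072/2,048 = 64 and its multiples.

The effect is large. The first harmonics have a normalised amplitude of roughly 2.5 × 48/2,048 = 0.059, giving a power of 0.0034. Random sequence has a background near 1.25/131,072, or 0.00001, so these peaks would stand several hundred times above it. The reverse strand receives the same padding and reproduces them. The match to twelve monomers, 2,052 bp, is a coincidence, which also puts the real monomer frequency close to the twelfth artificial harmonic.

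The colleague is therefore right: this series would appear without any repeats and is no evidence for a twelve-monomer unit. The inserted zeros also disrupt the phase of real repeats, so ignoring those peaks is not enough. The analysis should be rerun with only the actual bases joined, the mean subtracted, and any padding placed at the very end. Shuffled sequence should show the same comb in the original pipeline and lose it in the corrected one, after which the surviving peak spacing can be used to size the unit.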